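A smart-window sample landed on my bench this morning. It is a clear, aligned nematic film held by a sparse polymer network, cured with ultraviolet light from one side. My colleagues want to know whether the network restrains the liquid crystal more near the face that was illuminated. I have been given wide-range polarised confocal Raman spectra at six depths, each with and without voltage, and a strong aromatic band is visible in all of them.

Ordinarily I would compare that band's off/on ratio across depths, but switching also changes the refractive index and therefore the focus. The resulting depth-dependent signal change could pass for a curing gradient.

So I need a band belonging to the nematic itself, clear of polymer peaks, that stays flat under polarisation rotation in an evenly aligned, untwisted sample. I will divide the aromatic intensity by it in each spectrum, and only then form off/on ratios. I will believe in uneven restraint only if a gradient remains beyond the noise of both bands.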